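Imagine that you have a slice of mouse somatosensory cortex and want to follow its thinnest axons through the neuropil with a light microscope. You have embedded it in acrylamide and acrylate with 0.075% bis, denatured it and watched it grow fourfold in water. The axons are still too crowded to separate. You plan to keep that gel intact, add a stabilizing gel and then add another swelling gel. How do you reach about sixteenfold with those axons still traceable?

Before each new casting, give the gel radicals with no monomer. That means 0.2% ammonium persulfate and 0.2% TEMED in pure water, gently agitated at 37 °C for 2.5 hours. Then wash out the initiator with water, half an hour at that temperature and half an hour at room temperature, or your next solution may set too soon.

Why not simply pour the next gel? Think of bis as having two hands. Some molecules caught a chain with only one, and the free hand, a vinyl group, will grab whatever polymer you grow next. Networks holding on to each other should have more trouble spreading evenly. You can't wash away an attached hand, but radicals can put it out of action.

Your uncharged stabilizing gel, which prevents shrinkage in the salty final solution, has free hands too. So you treat twice, checking that any dyes survive.

Now, some protocols reach this size without the treatment, and its separate contribution is uncertain. Skip it on an adjacent slice, register images from before and after expansion, and compare enlargement, warping and axon breaks.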